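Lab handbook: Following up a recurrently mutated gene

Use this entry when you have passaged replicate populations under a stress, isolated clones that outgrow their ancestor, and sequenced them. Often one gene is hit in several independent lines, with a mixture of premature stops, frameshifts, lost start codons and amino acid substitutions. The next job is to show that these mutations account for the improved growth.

1. Rebuild several exact mutations at the ancestor's native locus, including a missense change and an apparent null. Even alleles that look destructive may retain or alter function.
2. Include a deletion only for comparison. It can have the opposite phenotype, so a sensitive knockout cannot exclude the gene.
3. Grow these strains beside the ancestor and evolved clones on the selecting medium and unstressed medium. Related stresses and reporters can show agreement that disappears under selection.
4. Call an allele sufficient when its reconstruction matches its evolved clone, since it lacks that clone's other mutations.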